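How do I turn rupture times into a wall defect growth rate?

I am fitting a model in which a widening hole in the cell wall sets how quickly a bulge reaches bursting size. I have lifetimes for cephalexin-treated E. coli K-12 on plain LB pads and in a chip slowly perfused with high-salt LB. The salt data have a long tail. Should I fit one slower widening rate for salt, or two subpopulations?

Lifetimes in a perfused chip can arise in two ways. An attached bulge grows with the wall defect until tension breaks it. A bulge detached by flow stops growing and can persist, so its lifetime no longer reports on the defect. Your second subpopulation could consist of these.

Before fitting, run ordinary LB through the same chip with the same rate, drug and medium switch. Estimate the salt effect against that, since the pad comparison also includes flow.

Then rescore the movies, using frames at most two seconds apart and starting at a fixed radius such as 0.2 μm. Mark detachment whenever a gap opens or a bulge moves independently. Censor bulges lost from view or intact at the end. Fit widening to attached growth, with detachment as a competing outcome, because discarding those tracks preferentially removes slow bulges. Report detached fractions and lifetimes with and without them.

How much delay detachment explains is unsettled, so check the radius traces in your tail for plateaus after separation. Consider two populations only if attached bulges still require them.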